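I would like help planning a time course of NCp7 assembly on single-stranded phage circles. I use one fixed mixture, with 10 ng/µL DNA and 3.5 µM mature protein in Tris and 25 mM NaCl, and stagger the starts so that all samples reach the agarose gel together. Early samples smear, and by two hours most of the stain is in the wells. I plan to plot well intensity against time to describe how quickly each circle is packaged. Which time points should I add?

Change the mixture and the readout before adding time points. Well intensity follows the slower fusion of particles into aggregates. An individually packaged circle is so much smaller than the free coil that it runs ahead of it, even with protein attached.

1. Reduce both partners tenfold. Your DNA supplies about 30 µM nucleotides, so your ratio of roughly one protein per nine is suitable, but the absolute concentration promotes fusion. Use 1 ng/µL DNA and 0.35 µM protein.
2. Raise NaCl to 100 mM and include 1 mM magnesium, at pH 7.4. Low salt and absent magnesium both favour clumping. So does linear DNA, so inspect your control for it.
3. Sample at 37 °C from the earliest practical time through 30 minutes, keeping some later points to follow fusion.
4. Run a long 1% gel alongside free DNA. Record the forward band's position and intensity separately from smear and well signal.
5. Verify single particles by atomic force microscopy.

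Treat the timing as approximate, since complexes can keep changing during loading. Chilling will delay compaction as well as suppress fusion.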